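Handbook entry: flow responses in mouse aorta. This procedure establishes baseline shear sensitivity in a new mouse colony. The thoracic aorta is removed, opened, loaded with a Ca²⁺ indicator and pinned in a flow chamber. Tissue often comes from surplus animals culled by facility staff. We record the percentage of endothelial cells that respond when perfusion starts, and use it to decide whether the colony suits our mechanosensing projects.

A quick screen could label the colony insensitive to shear when the euthanasia drug was responsible. In rat carotids, the pentobarbital product Pentoject can nearly eliminate flow signals, whereas Euthatal spares them. The evidence is narrow and the effect is not established in mice, so check it locally.

1. Request CO₂ at the approved fill rate, with death confirmed by an approved method that spares the aorta. Arrange this beforehand, because washing cannot be trusted to reverse suppression.
2. Log all drugs, including brand, manufacturer, batch and excipients, because generic name and dose do not predict interference.
3. Before accepting tissue exposed to pentobarbital, compare flow responses after that product and after CO₂ in a few mice. Repeat for each new formulation, since it may behave differently.
4. Score flow alone and 100 nM acetylcholine separately, because suppressed cells can still respond to the agonist.
5. If only flow fails, check perfusion and the cull record before rejecting the colony. Failure of both suggests damage or poor loading.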